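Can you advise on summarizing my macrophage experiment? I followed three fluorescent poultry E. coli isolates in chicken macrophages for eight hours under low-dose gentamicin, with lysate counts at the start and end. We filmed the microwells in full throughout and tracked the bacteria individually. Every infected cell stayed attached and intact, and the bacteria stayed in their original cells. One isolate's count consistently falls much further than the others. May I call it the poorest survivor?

Yes, over those eight hours. Divide each final lysate count by its own baseline, compare the log ratios across independent experiments, and give confidence intervals with the ranking.

Such counts mislead when an isolate escapes from macrophages alive and is killed by the surrounding gentamicin, which bulk viability tests can miss. You would then collect released bacteria during a short spell without antibiotic. Your tracking covers the entire incubation and shows that the bacteria remained inside, so that extra experiment is unnecessary. The decline reflects their fate within the cells.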